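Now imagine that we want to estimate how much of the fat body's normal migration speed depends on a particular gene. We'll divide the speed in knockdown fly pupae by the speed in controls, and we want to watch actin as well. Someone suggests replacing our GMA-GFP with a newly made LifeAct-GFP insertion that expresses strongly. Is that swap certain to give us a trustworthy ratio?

Both speeds in that ratio come from cells living with the reporter. GMA-GFP can change pupal fat body speed while labelling well, and we can't assume the change cancels between genotypes.

Is the swap certain to work? No. LifeAct-GFP is the right first choice, but its lack of a detectable effect is known for one line, and ours is new. So track nuclei with and without it in both genotypes, counting pupae as replicates. Keep it if the confidence intervals exclude a meaningful bias. Otherwise, calculate the ratio from reporter-free animals.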